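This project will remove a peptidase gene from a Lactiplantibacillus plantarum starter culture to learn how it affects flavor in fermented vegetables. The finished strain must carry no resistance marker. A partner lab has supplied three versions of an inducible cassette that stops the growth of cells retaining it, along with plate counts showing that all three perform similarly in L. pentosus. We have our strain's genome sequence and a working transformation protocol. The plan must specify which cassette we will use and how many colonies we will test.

We will first measure all three cassettes side by side at the peptidase locus in our own strain. Their similarity in L. pentosus does not make them interchangeable. In oral streptococci, a single repressor substitution can be invisible in one species and cost a thousandfold in selection in another. Whether lactobacilli behave this way is something we must test.

Each cassette's repressor, promoter, ribosome binding site, and toxin gene will be sequenced, and our genome checked for a matching antitoxin. Several insertion clones per version will be diluted and plated with and without inducer. We define R as CFU/mL without inducer over CFU/mL with it.

A version qualifies if R reaches 1,000 and uninduced growth is normal. All three may fail. In that event we will seek other variants and test a second locus to separate site effects from host effects.

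Given replacement frequency f, we will calculate p = f/(f + 1/R) and test ln(0.05)/ln(1 − p) colonies for 95% confidence of a hit. A no-DNA control, marker loss, sequencing, and complementation will support the final result.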